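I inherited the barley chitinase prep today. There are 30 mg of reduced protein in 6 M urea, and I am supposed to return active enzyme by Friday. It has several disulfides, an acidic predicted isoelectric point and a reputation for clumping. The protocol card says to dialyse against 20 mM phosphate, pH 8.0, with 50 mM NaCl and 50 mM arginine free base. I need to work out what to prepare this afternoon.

My instinct is to mix everything and bring it to 8.0. But that much free base will push the phosphate to about 10–10.5, and the card may only describe the buffer before that addition. By correcting it, I could remove something that keeps the chains apart, perhaps their extra negative charge.

So I will set the phosphate first, stir in 8.71 g/L arginine and simply write down the cold pH. Then I will draw off two portions and acidify them to 9 and 8. The alkaline benefit is poorly established, so most of my protein waits until I have tried all three.

For the pilot, I will double the volume three times on ice with fresh 2 M, 1 M and 1 M urea buffers. Half a volume of urea-free 0.2 M arginine buffer follows, leaving at most 0.5 mg/mL protein. Each little bag gets its own cold bath overnight and six hours in fresh buffer, with no lingering in alkali.

I will choose by total chitinase activity at one assay pH, then try an aliquot in storage buffer.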